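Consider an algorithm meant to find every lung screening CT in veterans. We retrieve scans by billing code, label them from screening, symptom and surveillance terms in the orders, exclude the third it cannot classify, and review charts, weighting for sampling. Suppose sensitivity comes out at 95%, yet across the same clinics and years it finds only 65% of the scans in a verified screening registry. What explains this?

Start with what each percentage is divided by. Your 95% describes true screening scans that were retrieved by billing code and could be classified. The registry's 65% describes all its screening scans, including those lost at either step. Sampling weights restore the pool you sampled from, but can't restore scans excluded from it.

The discarded third is big enough to explain the whole gap. If screening scans are unclassifiable about as often as other scans, two thirds survive and you find 95% of those, giving about 63%. Put the other way, you need to lose about 32% of true screens before validation to get 65%. That is plausible, because a routine screen can easily have a terse order with none of your terms.

Billing retrieval could also lose scans, such as those miscoded or performed by outside providers. It would have to miss nearly a third to explain the gap alone, with almost no screens among the unclassified orders. That seems less likely within the same clinics and years, although it may contribute, and the arithmetic alone can't apportion the losses.

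You might also wonder whether dropping difficult cases inflates positive predictive value. It doesn't, compared with calling them non-screening, because that value depends only on scans labelled as screening, and those stay the same. What the exclusion removes is false negatives, which inflates sensitivity.

So the likeliest explanation is that roughly a third of real screens sit in the unclassified group and were never counted as misses. For finding every screening CT, your sensitivity is about 65%, and the 95% applies only to retrieved, classifiable scans. Trace each missed registry scan to see whether it was never retrieved, unclassified or mislabelled. Then sample the unclassified group for chart review, recalculate with its screens counted as misses, and use those orders to improve the rules or route them to manual review.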